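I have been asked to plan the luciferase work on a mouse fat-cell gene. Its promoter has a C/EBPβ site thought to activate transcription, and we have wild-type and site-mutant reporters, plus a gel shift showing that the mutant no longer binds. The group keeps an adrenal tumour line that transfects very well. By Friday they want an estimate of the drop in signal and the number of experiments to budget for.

The natural first move is to take the easy line, assume a twofold drop and calculate replicates. But a mutation can only remove activation that the cell supplies. In HPV reporters, losing an activating C/EBPβ site can cost about fourfold in HeLa and almost nothing in C33A, possibly because C33A is deficient in the SWI/SNF ATPases BRM and BRG1. Labs disagree, and those sizes may not carry over to my promoter, so I need my own check.

I will blot our line for BRM, BRG1 and the activating LAP and inhibitory LIP forms of C/EBPβ. Then I will pilot both reporters there and in differentiating preadipocytes, including a known activating-site mutant and its parent. A response to added LAP would not qualify the line, since it could be indirect.

Once a host shows activation through the site, I can budget about n = 8(s/d)² + 2 experiments for 80% power at the 5% level. Here s is the pilot standard deviation of log2(mutant/wild type), and d is the log2 drop sought.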